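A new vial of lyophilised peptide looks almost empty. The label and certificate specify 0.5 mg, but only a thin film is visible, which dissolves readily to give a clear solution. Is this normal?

Yes, that's normal. Half a milligram often dries to a barely visible film, and a clear solution is what you want. To finish making the stock:

1. Rinse the solution over the vial walls, then spin briefly to collect it.
2. Check whether the certificate gives net peptide or gross weight. If gross, correct for peptide content, often 60 to 90%, since counterions and water add mass.
3. Calculate the concentration from the certificate. For example, 0.5 mg net at 2,000 g/mol in 250 µl gives 1 mM.
4. Freeze single-use aliquots in low-binding tubes at −20 °C, or −80 °C for longer storage.

With the next vial, let it reach room temperature and spin it before opening, to avoid condensation and lost flakes.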